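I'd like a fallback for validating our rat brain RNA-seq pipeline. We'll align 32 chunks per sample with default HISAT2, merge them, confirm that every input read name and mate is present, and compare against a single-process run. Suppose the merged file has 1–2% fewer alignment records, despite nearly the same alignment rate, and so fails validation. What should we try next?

A dropped or truncated chunk is the natural guess, but your check of names and mates would catch that.

Your validation assumes that a read gets the same treatment whatever company it keeps. That fails for any program that reuses discoveries from earlier input, because isolated copies make different discoveries.

HISAT2 reuses junctions, which probably serve mostly to uncover additional placements. Each additional placement is a secondary record, so a merged file can shrink without losing a read. A fall of 1–2% is about right for human paired-end data. For rat it's only a suspicion, but you could waste days debugging a sound merge.

Test whether splitting is making multimapped reads look unique. Count the categories separately in both runs: secondary alignments should be down, perhaps by a tenth, and unique reads up by about as many as multimapped reads are down. If so, drop to a few multithreaded processes, fixed across samples, though a quarter as many chunks may still leave over half the shift. If you need closer agreement, try `--no-temp-splicesite` with the same junction list in both the split and unsplit runs. That ought to close the gap, but it is unproven, so repeat the comparison before adopting it.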